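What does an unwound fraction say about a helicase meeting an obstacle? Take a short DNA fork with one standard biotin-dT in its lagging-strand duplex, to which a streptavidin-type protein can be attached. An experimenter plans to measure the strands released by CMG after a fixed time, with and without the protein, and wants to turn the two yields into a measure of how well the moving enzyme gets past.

A strand is released only if a helicase loads productively and then finishes unwinding. Call these probabilities L and T. In a simple single-round model, the yield is

Y = L × T.

Bare DNA gives Y₀ = L₀T₀. Attaching the obstacle beforehand lets it affect both factors, so

Y(pre)/Y₀ = (L′/L₀) × (T′/T₀).

This ratio cannot isolate movement. With fly or yeast CMG and traptavidin on a 50-bp fork, the obstacle's presence during loading can halve the yield. Obstructed binding is the likely reason, but unproductive binding is possible, and L covers both. Other geometries may give a different loss.

If loading occurs on bare DNA, L stays at L₀. For fully occupied forks,

Y(post)/Y₀ = T′/T₀.

To obtain this ratio, proceed as follows.

1. Incubate 5 nM bare fork, 50 nM CMG and 0.1 mM ATPγS at 37°C for two hours.
2. Add traptavidin, using an amount and time that saturate the fork in a pilot gel shift.
3. Add an equal volume of 5 mM ATP mix with excess free biotin, and allow 10 minutes at 30°C.
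4. With the modified strand labeled, check that the bound fraction matches a reaction lacking free biotin. This establishes that binding preceded unwinding.

The equation also requires the obstacle to stay attached. Free biotin releases streptavidin from internal biotin-dT in duplexes, though not from single strands, and this can push the ratio toward one without any bypass. Use traptavidin or a PEG4 spacer, challenge the duplex without helicase at the assay's temperature and duration, and change the attachment if it fails.

Measure all three yields together. If both ratios are low, use a single-turnover time course and a melting assay to distinguish obstruction from duplex stabilization. If only Y(pre)/Y₀ is low, conclude that the loss occurred at loading.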